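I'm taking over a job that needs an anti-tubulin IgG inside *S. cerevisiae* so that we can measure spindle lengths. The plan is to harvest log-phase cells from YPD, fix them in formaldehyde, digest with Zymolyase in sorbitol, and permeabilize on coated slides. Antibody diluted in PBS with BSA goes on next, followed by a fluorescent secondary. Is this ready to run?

We would be dismantling a cell's covering to admit a big protein, and that is wasted work whenever the protein already has a way in. With the peptide carrier Xfect, live yeast take up β-galactosidase, about three times the mass of an IgG, similarly with or without their walls. For that job I'd skip digestion and tune the buffer and growth phase.

How that crossing happens is unknown, but it concerns carrier complexes and living cells, and I have neither. My cells will be dead and crosslinked, and my antibody must reach the spindle by diffusion. This is ordinary yeast immunofluorescence, in which opening the wall is the established way to give antibodies access.

The plan is ready. I'll keep the Zymolyase step and stain as written.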